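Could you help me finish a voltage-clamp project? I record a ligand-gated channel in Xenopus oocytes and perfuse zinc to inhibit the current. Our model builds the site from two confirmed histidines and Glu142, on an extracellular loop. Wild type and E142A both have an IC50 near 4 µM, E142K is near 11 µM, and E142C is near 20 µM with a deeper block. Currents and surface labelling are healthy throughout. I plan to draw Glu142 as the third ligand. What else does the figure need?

Leave that bond out for now. E142A shows that inhibition does not need the carboxylate, which puts the contact in doubt, although some sites tolerate losing a ligand. Your other mutants cannot restore the case. Lysine can influence zinc from afar, and cysteine may supply a contact the native channel never makes.

1. Revisit the loop in open and closed models, and make alanine mutants of other water-accessible candidates near the histidines.
2. At a fixed agonist concentration, apply submicromolar to millimolar zinc. Include wild type and a mutant lacking an essential histidine to reveal background block.
3. Compare a one-component fit with I/I0 = f/(1 + [Zn]/K1) + (1 − f)/(1 + [Zn]/K2). Here I/I0 is current relative to the zinc-free control, K1 and K2 are the high- and low-affinity IC50 values, and f is the high-affinity fraction. Report both K1 and f, remembering that deeper block does not prove coordination.
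4. Look for a zinc-bound structure of this channel or a close relative.

Experience with such mutants is mixed, so check this reading against the measured zinc distances and your new recordings.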